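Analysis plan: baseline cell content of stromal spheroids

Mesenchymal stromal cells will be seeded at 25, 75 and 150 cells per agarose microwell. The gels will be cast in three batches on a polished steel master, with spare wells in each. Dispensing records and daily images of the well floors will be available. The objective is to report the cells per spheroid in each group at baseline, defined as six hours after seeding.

Seeding numbers will be treated as upper limits. Separating gel from a master, even a polished one, can leave flaws that snag cells on otherwise non-adhesive agarose. As many as half may be held back, most for days, and floor images would miss them.

The primary measurement will therefore be rim-to-floor image stacks at six hours, taken in several spare wells per group and batch using fluorescently labeled cells. Every cell outside the aggregate will be counted. Delivery will be estimated from ten test dispenses per group, with the suspension kept stirred.

Baseline content will equal mean delivery minus cells outside the aggregate. Dividing this by mean delivery will give the collected fraction. Nuclei will be counted in a few baseline aggregates as an independent check.

Tables will show seeded and measured numbers separately, with standard deviation, well count and time. No standard loss factor will be applied, because evidence on the size of losses is sparse. Delivery will stand as the baseline only for batches with clear walls. Unimaged batches will be labeled "incorporation not measured."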